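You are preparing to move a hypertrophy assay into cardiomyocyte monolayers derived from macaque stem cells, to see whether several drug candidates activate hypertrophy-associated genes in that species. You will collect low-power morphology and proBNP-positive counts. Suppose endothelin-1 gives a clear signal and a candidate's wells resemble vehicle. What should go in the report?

**Possible problem:** The candidate may still be active. In one human line, such imaging misses some protein kinase C modulators that increase NPPA or NPPB about two- to fivefold, even though endothelin-1 shows up. Macaque cells need checking for the same gap.

**Action:** Expose fresh wells to candidate, vehicle or 100 nM endothelin-1 for 24 hours. Quantify both transcripts by qPCR with macaque-matched primers and stable reference genes, repeating across independent differentiations. A reproducible rise in either counts as activity. Withhold the word "inactive" until both genes exclude a meaningful increase.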